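Anyone typing Campylobacter might reasonably take a clean indicator strip on day three to mean that the isolate makes no hydrogen sulfide. Yet slow producers can blacken it by day five, so the routine reading puts them in the wrong group.

A physiologist might equally dismiss the blocker ZD7288 when neurons keep firing after twenty minutes. In thick, cool spinal slices it can need over an hour, probably partly to reach deep cells. Both have allowed only enough time for the fast cases.

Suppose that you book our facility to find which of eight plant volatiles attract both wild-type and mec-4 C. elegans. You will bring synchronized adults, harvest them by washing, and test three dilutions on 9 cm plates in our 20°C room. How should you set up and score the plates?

Ask first whether standard timing shortchanges either strain. Like the slow isolate or the buried neuron, mec-4 responds late, because it clumps for about 15 minutes once washed. Its scores would probably suffer, and you might reject a real attractant. Unlike those tests, yours uses a stimulus that evaporates, so a longer run cannot equalize exposure. Discounting worms at the origin cannot either.

We recommend resting both strains on untreated assay plates for 15 minutes. When the clumps have broken up, add 1 µL of volatile and 1 µL of solvent to opposite sides, then azide to each after another five minutes. Keep the duration uniform and above two hours, and calculate each index from only the worms paralyzed at those two spots.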